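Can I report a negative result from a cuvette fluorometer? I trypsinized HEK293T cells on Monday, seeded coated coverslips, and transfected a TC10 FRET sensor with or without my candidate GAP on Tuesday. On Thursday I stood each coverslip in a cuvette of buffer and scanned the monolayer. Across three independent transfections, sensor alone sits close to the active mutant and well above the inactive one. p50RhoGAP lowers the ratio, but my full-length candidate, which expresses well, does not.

The emission ratio tracks the share of sensor carrying GTP, and a GAP reveals itself by pulling that share down. A negative result becomes uninformative when the sensor is already at the bottom of its range. With overexpressed TC10 in HEK293T cells, that can happen when cells are trypsinized and then read in suspension, a preparation better suited to detecting GEFs.

Your cells met trypsin three days before the scan and were measured while attached to their coverslips, so that concern does not apply. Your controls agree, because the wild-type sensor starts high and a known GAP brings it down.

Go ahead with the ordinary analysis. Subtract the spectrum of a sensor-free coverslip, divide acceptor emission by donor emission, and compare candidate with sensor alone within each transfection. Report the mean difference and its confidence interval beside the controls. You can say that the full-length protein did not detectably reduce TC10 sensor activity under these conditions. Keep the claim to that construct, since an isolated catalytic domain can behave differently.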